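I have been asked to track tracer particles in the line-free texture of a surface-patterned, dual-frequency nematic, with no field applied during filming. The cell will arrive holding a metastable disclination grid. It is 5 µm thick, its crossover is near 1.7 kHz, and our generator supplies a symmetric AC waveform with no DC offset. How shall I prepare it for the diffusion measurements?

Electrolysis from a steady bias would be the usual concern, but this supply has none. What matters more is that I must get a system out of a local energy minimum and have it stay out unaided. Forcing a different overall orientation may only conceal the original structure, which probably then seeds its own recovery.

If I simply stood the director up at low frequency, some grid could return while I filmed. Disclinations can trap particles, so I might underestimate diffusion and attribute the confinement to the line-free texture.

I will therefore break the lines first, using the strong director fluctuations that occur near crossover. At 8 Vrms I will lower the frequency from 5 kHz to 1 kHz over tens of seconds. This fairly thick cell may need a slower pass or somewhat more voltage. Next I will hold at 500 Hz until it is mostly vertical and free of lines, and switch off. Particles could affect the reset, so before filming I will search the relaxed cell for periodic patches, with the polarizers both in and out.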